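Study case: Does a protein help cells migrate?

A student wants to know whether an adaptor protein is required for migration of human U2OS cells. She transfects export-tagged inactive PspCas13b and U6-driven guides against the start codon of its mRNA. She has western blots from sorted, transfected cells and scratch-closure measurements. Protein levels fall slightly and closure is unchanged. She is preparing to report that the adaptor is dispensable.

Guides transcribed from U6 stay mostly in the nucleus, even when Cas13b is cytoplasmic.

Question 1: Does her result show that the adaptor is dispensable?

It does not. Too little guide may have reached translating mRNA, leaving ample protein for migration. The export tag cannot ensure guide delivery, and even spacers that support cleavage can fail to block.

Question 2: What should she rebuild?

She should make capped, exported guides with a U1 cassette. It comprises roughly 400 bp of human U1 promoter, a +1 adenosine, the 30-nucleotide spacer and direct repeat, about ten native downstream nucleotides, and the 3′ box. The whole snRNA body goes, including stem-loop 4 and the Sm site that causes re-import. Her protein can stay unchanged.

Question 3: When can she interpret migration?

She should validate spacers with active Cas13b, then compare U1 and U6 using inactive protein and separate non-targeting controls. Because the evidence rests mostly on reporters, she must confirm substantial loss of her endogenous protein before an unchanged closure rate means anything.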